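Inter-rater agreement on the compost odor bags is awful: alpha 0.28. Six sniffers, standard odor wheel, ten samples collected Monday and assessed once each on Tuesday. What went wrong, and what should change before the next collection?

Most likely your sniffers are using the wheel differently. Without shared training, one person's earthy is another's musty, and nominal alpha counts that as complete disagreement. Recalculate using only the wheel's broad categories. If alpha jumps, vocabulary is the main problem.

If they ticked several words per bag, also calculate distances between bags from each sniffer's own ticks, and correlate those 45 distances between sniffers. This asks whether they find the same bags alike, whichever words they use. One assessment is noisy, so compare against shuffled bag labels and check that one extreme bag isn't driving it. Good agreement here points to vocabulary, and may be enough if you only need to know which samples differ.

To name the odors consistently, spend an hour or two agreeing on six to eight terms with physical references, such as damp soil, vinegar and cooked cabbage, then rate each from 0 to 5 and use ordinal alpha. Compost is a mixture, so picking one label forces disagreement.

Next, the samples may have been too alike or too faint. Alpha is low when there is little real variation, and overnight storage loses ammonia, acids and some sulfur compounds while adding the bag's own smell. High raw agreement with one dominant label points to similar samples, whereas weak or plastic notes point to storage. Collect a deliberate range from fresh feedstock to mature compost, and assess the same day, ideally within six hours. Use Nalophan or flushed Tedlar bags kept in the dark, and predilute hot, humid samples with a known amount of dry, odorless air, since condensation strips out odorants.

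The other candidates are one unusual sniffer and nose fatigue. Recompute alpha leaving out each person in turn, and compare early with late samples. Screen and retrain anyone who stands out. For fatigue, use individually randomized orders, a minute or two between bags, and a ventilated room, and keep whoever collected the samples off that day's panel.

With ten samples assessed once, 0.28 is imprecise, and you can't tell whether people even agree with themselves. Before the full collection, pilot five contrasting samples in blind duplicate plus a clean air bag, sniffed both fresh and the next day. That separates inconsistent individuals, differing vocabulary and storage losses. Aim for alpha of about 0.67 or better. If descriptors still fail after training, fall back on panel mean intensity and offensiveness, or dynamic olfactometry if you need a defensible odor concentration.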